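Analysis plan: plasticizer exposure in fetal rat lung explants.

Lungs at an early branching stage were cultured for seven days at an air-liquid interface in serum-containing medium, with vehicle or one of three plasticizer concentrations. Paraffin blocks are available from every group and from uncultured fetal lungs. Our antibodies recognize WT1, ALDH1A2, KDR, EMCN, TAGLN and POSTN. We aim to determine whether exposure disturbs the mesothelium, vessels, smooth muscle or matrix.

**Rationale.** Normal staining will be defined from day-seven vehicle explants. In comparable mouse cultures, WT1, ALDH1A2 and KDR depart from their in vivo patterns without treatment, whereas EMCN, ACTA2, TAGLN and POSTN remain usable. Requiring a mesothelial outline could therefore make ordinary culture look toxic. That evidence is thin, and we must check whether it extends to rats.

**Marker selection.** Independent vehicle explants and uncultured rat lungs will be processed and stained together. Failure confined to explants will suggest a culture effect. Only markers that reproducibly label the expected structures in vehicle explants will become endpoints, with EMCN, TAGLN and POSTN tested first.

**Mesothelium.** We will not assume an outline on any surface. Unless controls validate WT1 or ALDH1A2, mesothelium will be reported as not assessable, without coverage values. Missing or displaced signal alone will not count as toxicity or cell loss.

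**Final check.** Coded controls will be scored before doses are compared. Any criterion that calls them abnormal will be revised or removed.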